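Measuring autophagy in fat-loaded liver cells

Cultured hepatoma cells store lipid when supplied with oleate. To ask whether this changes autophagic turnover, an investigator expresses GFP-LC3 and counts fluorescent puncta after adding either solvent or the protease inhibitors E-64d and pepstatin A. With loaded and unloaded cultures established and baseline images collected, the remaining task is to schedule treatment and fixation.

Fix the cells after wild type begins accumulating puncta but before an autophagy-null line with the same reporter begins responding to the inhibitors. Simply waiting for the strongest signal risks counting aggregates and other labeled structures, which viability tests cannot distinguish from autophagic ones.

To locate this interval, sample both lines at several times, with inhibitors or solvent, in loaded and unloaded cultures. Subtract each solvent mean from its treated mean. A reproducible wild-type gain, together with reduced lysosomal proteolysis, establishes the shortest exposure. The onset of a change in the null establishes the longest, although saturation or declining health may shorten it. Respect this ceiling even when some degradation continues.

Use a single time for both cultures, and verify there that the confidence interval for the null's change excludes effects that would alter the conclusion. Where no interval exists, revise the dose or inhibitor.

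The resulting flux is relative and should be checked with similarly calibrated bafilomycin. A mutant retaining substantial autophagy cannot serve as the reference.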